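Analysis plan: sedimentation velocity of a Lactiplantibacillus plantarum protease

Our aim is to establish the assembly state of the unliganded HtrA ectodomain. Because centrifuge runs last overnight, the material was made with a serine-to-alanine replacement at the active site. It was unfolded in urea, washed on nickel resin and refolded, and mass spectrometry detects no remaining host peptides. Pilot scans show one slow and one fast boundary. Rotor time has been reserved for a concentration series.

Ordinarily we would fit these boundaries and call the dominant species the resting state, but that would establish only how the variant sediments. Replacing the catalytic serine can itself promote HtrA assembly, and washing out peptides does not undo the replacement. How widely this happens is unknown, so wild type will be our primary sample.

We will prepare matching wild-type and variant ectodomains under native conditions. The wild type must cleave β-casein in a separate assay (10 µM each, 37°C) and remain full length on gels before and after centrifugation. It may well survive the night.

Both proteins will be spun without substrate in the same buffer at matched concentrations, starting with 10 and 50 µM. We will fit sedimentation coefficient distributions, estimate molar masses and divide by the chain mass. Separated size fractions will be rerun to check for slow interconversion.

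The wild-type result will define the soluble ectodomain's resting state, with a monomer considered fully credible. A fast species exclusive to the variant will be described as mutant-associated. Should the wild type degrade, the assignment will remain provisional.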